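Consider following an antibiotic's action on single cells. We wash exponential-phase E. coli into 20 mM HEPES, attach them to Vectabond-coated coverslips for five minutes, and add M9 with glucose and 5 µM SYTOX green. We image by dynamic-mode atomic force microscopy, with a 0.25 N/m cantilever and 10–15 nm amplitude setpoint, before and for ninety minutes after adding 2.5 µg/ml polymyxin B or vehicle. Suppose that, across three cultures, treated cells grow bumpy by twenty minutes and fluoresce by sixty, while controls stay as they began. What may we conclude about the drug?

Your vehicle cells carry much of the argument, because they experience the same HEPES wash, coating, dye and ninety minutes of scanning. If tapping or adhesion were enough to roughen or permeabilize cells, they should change too, and they don't.

A subtler possibility is that polymyxin softens the envelope and the probe then creates the bumps. For that to change your interpretation, the tip would have to produce most of the relief. A soft cantilever at this small amplitude is a gentle way to image bacteria, and tip damage usually appears as streaks or displaced material aligned with the scan. Polymyxin's binding to LPS gives a much more direct explanation for protrusions. The probe may influence their exact shape, but is unlikely to be their cause. Imaging a previously unscanned cell at the end would be an easy confirmation.

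The timing needs a little care, since SYTOX must cross both membranes and accumulate on DNA before you see it. However, staining of permeabilized bacteria normally takes a few minutes, which is too short to explain a gap of roughly forty.

You can conclude that, under these conditions, 2.5 µg/ml polymyxin B remodels the surface of E. coli within about twenty minutes and makes the inner membrane permeable by about sixty. That supports outer membrane disruption preceding inner membrane damage. It does not by itself show that the bumps cause the permeabilization, what they are made of, or exactly when the cells lose viability.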